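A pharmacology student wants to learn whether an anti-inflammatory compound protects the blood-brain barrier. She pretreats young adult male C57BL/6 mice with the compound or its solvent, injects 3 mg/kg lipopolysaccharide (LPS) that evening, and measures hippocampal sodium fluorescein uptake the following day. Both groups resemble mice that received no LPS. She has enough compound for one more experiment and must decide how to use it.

**Has she shown protection, and would more LPS help?**

She has not, because there was almost no leak to prevent. Raising the single dose to 5 mg/kg may produce some leak but also deaths, leaving her comparing selected survivors. There may be no single dose that is both effective and survivable.

**What challenge should she use?**

She should give 2 mg/kg intraperitoneally on two successive evenings at ZT13, which is one hour into darkness on a 12-hour light/dark cycle. This tends to produce steady leak with negligible mortality. Fluorescein goes in 24 hours after the second injection, followed 45 minutes later by anesthesia, serum collection and perfusion. Uptake equals tracer per gram of hippocampus divided by tracer per microliter of serum.

**What must she establish before spending her compound?**

Support for this schedule is slim, and not every laboratory sees the same response. She should compare LPS alone with time-matched vehicle in a small cohort, monitoring weight and humane endpoints, and proceed only if the mice survive and uptake clearly separates.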